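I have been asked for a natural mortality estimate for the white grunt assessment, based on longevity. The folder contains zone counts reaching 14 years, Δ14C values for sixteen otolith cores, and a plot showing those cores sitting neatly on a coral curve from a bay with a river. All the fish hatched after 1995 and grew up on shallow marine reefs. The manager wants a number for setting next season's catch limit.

My estimate will vary roughly inversely with maximum age, so if 14 is really 16, I will overstate mortality by about a seventh and may allow too much fishing.

Does that plot secure the 14? It does only if the coral records what our fish record. I am tempted to assume that runoff pulls it low, but such colonies can read high. Age error is about −(coral − local otolith Δ14C)/|slope|, so an excess of 5‰ could conceal two missing years.

I need that difference measured. I will request 25 to 30 dated archival grunt otoliths, spread over several sites and thirty years, and mill the outer 0.2 mm beside the sulcus. Regressing those values on their formation midpoints will give me a local line and prediction intervals, against which I can check the coral's level and slope.

Then I will total the squared core residuals from my line, shifting ages by up to three years either way. If adding years fits best, the sections need rereading. If two shifts almost tie, I will report mortality for both.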